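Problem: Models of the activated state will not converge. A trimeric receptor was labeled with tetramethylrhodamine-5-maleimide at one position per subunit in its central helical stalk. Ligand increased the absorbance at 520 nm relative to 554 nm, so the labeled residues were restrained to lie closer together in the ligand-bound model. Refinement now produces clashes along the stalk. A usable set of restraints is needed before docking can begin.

Cause: Spectra like these arise when rhodamines stack face to face as dark H-dimers. With almost no linker, dyes in a rigid stalk can be adjacent yet unable to align. Loosening may let them stack even as their attachment sites separate, so the restraint may point the wrong way. This mechanism is unproven and has little direct support, so test your own site.

Remedy: First delete the restraints derived from absorbance. Prepare receptor at 0.05 and 0.6 dye per subunit, and measure the fluorescence anisotropy of each with and without ligand. Calculate Δr = r(sparse) − r(heavy), the extra depolarization caused by energy transfer between dyes (homo-FRET). Verify that ligand leaves sparse anisotropy unchanged and that all four mean lifetimes agree, since shorter lifetimes inflate anisotropy.

If those checks pass, a smaller Δr with ligand indicates separation and a larger one indicates approach. Use only that direction to select models, because numerical distances require modeling dimers and mixed labeling. Keep the 520 nm band as a fingerprint, calibrated on independently known states.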